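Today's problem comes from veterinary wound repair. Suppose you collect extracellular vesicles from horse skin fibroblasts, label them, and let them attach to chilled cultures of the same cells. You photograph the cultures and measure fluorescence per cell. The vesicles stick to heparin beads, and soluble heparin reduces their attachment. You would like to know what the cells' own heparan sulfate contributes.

You might predict that removing it will dim your images. Prepare for them to become two to three times brighter. Heparan sulfate can obstruct fibroblast vesicles, perhaps by repelling them or hiding better sites. Heparin is more sulfated and binds more partners, so its effect cannot tell you what the native chains do.

Begin with a pilot, treating cells with heparinases I and III at 1.2 and 0.6 milliunits/mL for an hour at 37°C. Set your gain on that sample, keeping detection linear from about 0.1 to 5 times control. If you optimize on untreated cells, saturation may erase the increase.

Then compare digested, mock, and chondroitinase-treated cultures after an hour of binding at 4°C, confirming removal by staining. Digest the vesicles separately, since their coat can interfere too. Across independent pairs, calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero. A rise supports a barrier, and a fall supports an attachment role.

The evidence is narrow and laboratories disagree, so let your horse cells settle the direction.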